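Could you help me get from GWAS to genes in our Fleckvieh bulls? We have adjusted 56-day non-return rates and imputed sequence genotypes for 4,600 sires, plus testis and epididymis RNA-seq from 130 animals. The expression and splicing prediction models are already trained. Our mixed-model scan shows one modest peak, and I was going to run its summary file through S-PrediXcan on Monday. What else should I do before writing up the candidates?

Monday's gene list could omit whole loci, because a default additive scan dilutes alleles that reduce fertility only in homozygotes. At allele frequency 0.2, expect to lose about two thirds of the chi-square signal.

Rerun your mixed model with 1/0/0 and 0/0/1 coding, requiring minor allele and tested homozygote frequencies above 0.5%. Keep the more significant coding per variant and flip the 1/0/0 signs. Where these peaks beat the additive ones, feed the unthresholded recessive statistics to both S-PrediXcan and coloc.abf. Your dosage models can stay as they are, since a carrier can have altered splicing and normal fertility.

Apply Bonferroni correction to genes and intron clusters separately. Colocalize within ±5 Mb of peaks reaching 5×10⁻⁸, and insist on PP.H4 above 0.8. Try both tissues, as failure in testis does not exclude a gene. Then check that conditioning on the best colocalized variant erases the peak, and plot fertility and splicing by genotype.

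This approximation has had little validation, and choosing between codings inflates significance, so inspect gene scores away from the peaks.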